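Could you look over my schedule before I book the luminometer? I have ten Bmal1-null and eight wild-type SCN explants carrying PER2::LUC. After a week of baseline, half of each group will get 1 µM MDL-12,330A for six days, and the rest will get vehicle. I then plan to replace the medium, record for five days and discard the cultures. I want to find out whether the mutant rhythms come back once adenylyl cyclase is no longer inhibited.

Add a second washout, with at least a week of recording after it. Following days in MDL-12,330A, Bmal1-null explants usually remain arrhythmic through the first medium change and restart only after the next. Wild types recover at once, so your present schedule would probably suggest permanent damage specific to the mutant.

For each washout, move the insert to a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal it and record at 36 °C. Your five days make a reasonable gap between the two, although the best gap is unknown. Change the wild-type and vehicle dishes on the same days. If you can prepare extra mutants, move them into fresh drug each time to see whether handling alone restarts them.

Score recovery as repeated peaks in detrended traces, spaced like that explant's own baseline, without demanding a steady 24-hour period. The evidence for this delay is limited and its cause is unknown, so report the fraction cycling after each change separately.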